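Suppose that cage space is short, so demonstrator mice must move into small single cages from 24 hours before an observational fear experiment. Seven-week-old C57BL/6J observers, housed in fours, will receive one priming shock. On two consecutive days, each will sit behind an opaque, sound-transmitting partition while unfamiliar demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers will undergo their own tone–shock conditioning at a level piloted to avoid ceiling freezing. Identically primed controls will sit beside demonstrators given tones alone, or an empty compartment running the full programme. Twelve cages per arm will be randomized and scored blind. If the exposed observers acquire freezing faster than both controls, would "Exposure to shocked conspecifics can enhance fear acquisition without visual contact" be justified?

Moving the demonstrators into small single cages could change their stress levels and how strongly they call or release odours when shocked. But the tone-only demonstrators are housed the same way, so isolation alone cannot explain a difference between those arms. If it weakens their signals, you risk missing an effect, and if it strengthens them, the effect still comes from shocked conspecifics. Your sentence says only that this can happen. The observers themselves stay in groups.

Could the observers be responding to the equipment? The empty compartment running the full programme covers shocker noise, vibration and any electrical leakage from the energised grid, while the tone-only arm covers the presence of a stranger. Priming is identical throughout, so it may enable the effect but cannot by itself produce the difference.

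The tones need a little more thought. If observers are later conditioned to a similar tone, prior exposure could slow learning in the controls, while exposed observers might already associate it with a neighbour's distress. Yet every arm hears the same tones, so either route would still be a consequence of the demonstrators being shocked. That leaves the mechanism open, but your sentence names none. Likewise, the fifteen-minute interval allows short-lived arousal to contribute, and you make no claim that the effect lasts. Simply arriving more frozen would raise the starting level, whereas the result you specify is faster acquisition, measured with room below the ceiling.

Odours may get past the partition along with sound, which would matter if you claimed that hearing was sufficient. You claim only that sight is unnecessary, and the opaque partition secures that. Finally, cagemates are not independent, but randomizing twelve cages per arm gives you real replication at the cage level, and blind scoring protects the comparison.

None of these undermines the wording. Go ahead as planned, and if the exposed observers acquire freezing faster than both controls, the sentence is justified for your primed mice under these conditions.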